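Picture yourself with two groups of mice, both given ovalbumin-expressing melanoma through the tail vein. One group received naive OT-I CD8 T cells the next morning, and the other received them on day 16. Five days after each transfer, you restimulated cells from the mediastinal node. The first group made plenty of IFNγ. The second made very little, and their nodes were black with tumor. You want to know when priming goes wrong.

Now, you will want to blame those black nodes. But your groups also differ in time since injection, and the early group is the odd one. Dying injected cells probably activate antigen-presenting cells, so regard that transfer as a positive control.

What you need most is a transfer into established nodules, around day 7, with clean nodes. Include unchallenged mice and a stable, noninvasive line, since aggressive tumors can invade during your assay. Check nodes by quantitative PCR for a melanoma transcript on both transfer and harvest days. Stain for CD69 at 24 hours. In parallel mice, stain for IFNγ at five days, after five hours with peptide.

What should you expect? CD69 rises, because even small nodules supply enough antigen, yet few cells make IFNγ. Confirm that they divided and did not switch to other cytokines. If the stable line does this too, incomplete differentiation needs neither invasion nor progressive growth. Other labs have had mixed results, so run those groups before you believe it of your own tumor.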